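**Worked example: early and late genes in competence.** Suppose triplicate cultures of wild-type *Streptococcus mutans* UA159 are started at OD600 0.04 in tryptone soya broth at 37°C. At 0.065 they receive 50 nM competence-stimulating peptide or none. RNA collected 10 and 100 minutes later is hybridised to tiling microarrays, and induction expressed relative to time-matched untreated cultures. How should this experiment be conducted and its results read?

My first question is whether the untreated cultures stay uninduced, since UA159 makes its own pheromones. To shrink a twentyfold response to twofold, the controls would have to reach half the treated expression level. That seems unlikely here. They start dilute, and about two doublings in 100 minutes would leave them at roughly OD600 0.2 to 0.3. Endogenous competence-stimulating peptide should have little effect compared with the 50 nM dose, and peptide-rich broth suppresses signalling by extracellular XIP, the other pheromone. Some basal bacteriocin expression may trim the later ratios without hiding the response. Comparing comX and late-gene signals between the two control time points would show any drift.

I also consider that only part of the population activates comX in rich medium. The array averages over all cells, but late genes start so low that even a responding minority should give clear induction. Their ratios will simply understate the change within competent cells.

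I would therefore run it as described, splitting each culture at OD600 0.065, adding peptide or vehicle, and stabilising RNA immediately at harvest. At 10 minutes I expect direct ComE targets, chiefly bacteriocin and immunity loci such as nlmAB and cipB, with little late-gene expression. By 100 minutes, indirect activation through ComRS should have raised comX and its targets, including the comY operon, comEA, comEC and dprA, while many early genes remain elevated. I would classify genes by when they first rise against their time-matched controls, using transcript boundaries and promoter motifs to separate direct targets from read-through.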